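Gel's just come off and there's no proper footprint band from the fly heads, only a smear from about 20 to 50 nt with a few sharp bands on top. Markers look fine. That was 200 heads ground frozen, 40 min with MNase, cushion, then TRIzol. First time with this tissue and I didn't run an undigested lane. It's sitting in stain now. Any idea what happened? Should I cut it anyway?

Yes, cut it. MNase often gives a broad smear rather than a tidy footprint band, and the sharp bands are most likely rRNA fragments, so this could well be a usable prep.

Take roughly 26 to 36 nt, since MNase footprints run a little long, and freeze the slices on either side separately. Watch for a strong band at 30 nt, which in flies is probably 2S rRNA. It sits right among the footprints, so remove it with a complementary biotinylated oligo rather than cutting around it. Many depletion kits miss it. Remember the T4 PNK step before ligation too, as MNase leaves 3′ phosphates.

If the smear does reflect a problem, I'd consider these in order:

- Incomplete digestion would weight it towards the longer sizes. Check that you had about 5 mM calcium and no EGTA during the digest, then titrate the enzyme per microgram of RNA.
- Degradation during lysis would show up as damaged RNA even without MNase. Keep the powder frozen until it meets the buffer, work cold and add SUPERase-In, which doesn't inhibit MNase.
- Overdigestion would push material towards the bottom and increase rRNA fragments. Use less enzyme if the titration points that way.

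The quickest way to separate these is a small series from any leftover lysate, with no enzyme and a third, one and three times your dose. Run the undigested RNA on a Bioanalyzer as well. Fly 28S normally splits into two pieces that run near 18S, so ignore the RIN and look for smearing.

The real test of today's sample is a shallow sequencing run. If the mRNA reads are strongly enriched in CDS and drop off after stop codons, you have footprints, even with weak periodicity. If they aren't, repeat with the best dose and collect the 80S peak from a gradient, using 500 or more heads to cover the losses.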